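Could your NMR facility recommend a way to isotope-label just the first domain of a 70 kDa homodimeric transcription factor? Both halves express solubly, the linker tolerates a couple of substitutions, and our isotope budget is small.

I'm not an NMR facility, but I'd recommend sortase ligation. You grow only the first domain in labelled medium, make the rest in LB, and join them under native conditions, so the dimer needn't be refolded.

Choose an exposed stretch of linker where your substitutions can create the five-residue sortase A recognition motif. End the labelled domain with that motif followed by a His tag, and give the partner an N-terminal glycine, exposed by SUMO protease or TEV. Check first that the full-length linker mutant still dimerises and binds DNA.

Optimise with unlabelled protein. Start with 50 µM domain, 100 to 150 µM partner subunits and 2 to 5 µM His-tagged pentamutant sortase in 50 mM Tris, 150 mM NaCl, 5 mM calcium chloride, pH 7.5, at room temperature. Follow it by gel from 15 minutes to several hours, and stop with EGTA before hydrolysis takes over. Dialysing away the released peptide drives the reaction. After buffer exchange, nickel resin removes enzyme and unreacted domain.

The catch is that excess partner conserves label but leaves many dimers carrying only one first domain. Separate those by ion exchange, or move towards a slight excess of labelled domain if you need both subunits complete.

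Begin with nitrogen-15 alone, at 1 g of labelled ammonium chloride per litre. Growing cells in LB and transferring them into a quarter of the volume of minimal medium stretches it further. Aim for 100 to 200 µM subunits in a 300 µL Shigemi sample. A mobile domain often gives good TROSY spectra without deuteration, whereas a docked one will probably need it.

If the motif needs too many changes, use a split intein such as Npu DnaE, which leaves a cysteine and prefers a bulky hydrophobic residue after it. Splicing is irreversible, so it's also better if half-ligated dimers persist.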